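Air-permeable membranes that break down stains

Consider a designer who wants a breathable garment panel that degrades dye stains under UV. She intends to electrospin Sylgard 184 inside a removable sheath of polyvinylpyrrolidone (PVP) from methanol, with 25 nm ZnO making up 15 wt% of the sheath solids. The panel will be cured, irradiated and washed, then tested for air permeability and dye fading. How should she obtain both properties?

The order of assembly matters most. Her proposed panel would pass almost no air once finished, however regular its sheathed fibers appeared, and washing would carry off much of the catalyst. ZnO applied to silicone that is already cured and washed is better retained and usually leaves permeability close to that of a plain mat.

She should therefore spin with an unfilled sheath onto a collector at 100 °C, continue heating for 24 hours, and remove the PVP with three 5 mL ethanol rinses. Each 6 cm mat then goes into 9.1 mL of isopropanol containing 0.35 mg/mL ZnO, for two hours under 365 nm light at 5 mW/cm².

That bath supplies roughly 14 wt%, which degrades dye well. About 4 wt% does not accelerate fading, while 22 wt% or more forms aggregates. The price of 14 wt% is more variable airflow and less than half the tensile strength of plain material.

For this panel, she should use the 0.35 mg/mL bath and compare fully washed pieces with several plain controls for airflow before testing dye breakdown.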